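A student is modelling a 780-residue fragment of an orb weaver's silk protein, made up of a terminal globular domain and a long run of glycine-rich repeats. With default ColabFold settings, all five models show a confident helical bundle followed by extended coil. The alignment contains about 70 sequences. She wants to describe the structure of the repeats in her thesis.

**1. Do five matching models show that the repeats are disordered?**

No. All five share one alignment. ColabFold's MMseqs2 search can cover a globular domain while leaving repeats almost unaligned, probably because it suppresses compositionally biased matches. AlphaFold2 then tends to draw coil.

**2. What should she do before writing?**

She should count the non-gap sequences at each position. If depth collapses over the repeats, she should search the unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify, which can recover hundreds of times more sequences. She merges the hits, starts with minimums of 50% query coverage and 20% identity, and confirms that the repeats gained depth. She then predicts five models with eight ensemble passes and relaxes them with Amber.

**3. What would a recurring fold with pLDDT near 50 mean?**

It would be an alignment-dependent hypothesis, to be reported with both searches. Evidence for this approach is thin, and AlphaFold2 can invent solenoids for repeats, so she should distrust atomic details and test the fold against fibre diffraction or NMR.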